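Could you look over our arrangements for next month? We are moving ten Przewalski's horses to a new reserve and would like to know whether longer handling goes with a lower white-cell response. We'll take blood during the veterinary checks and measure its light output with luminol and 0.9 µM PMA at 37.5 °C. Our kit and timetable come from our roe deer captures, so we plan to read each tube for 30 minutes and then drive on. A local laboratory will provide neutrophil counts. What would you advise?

Change the timetable so that every tube can be followed for at least 90 minutes. Deer blood peaks after about 10–15 minutes, but domestic horse blood under your conditions needs roughly 50–60. You could easily pack up while the light is still increasing, and end up ranking animals by how quickly they start.

The domestic figure is provisional, and I cannot promise that it applies to Przewalski's horses. Check it on blood from any earlier veterinary procedure, or plot your first samples as you go.

Leave one person at a fixed station with the heating block and luminometer. Have them start each sample within half an hour, pair it with a buffer control, keep it dark, and read it at 5-minute intervals. Staggered starts let several animals share the instrument. If there is no clear fall by 90 minutes, continue.

Analyse light per neutrophil against handling time across the whole curve, with a random animal intercept and autoregressive errors. With ten animals, regard any link to stress as exploratory.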